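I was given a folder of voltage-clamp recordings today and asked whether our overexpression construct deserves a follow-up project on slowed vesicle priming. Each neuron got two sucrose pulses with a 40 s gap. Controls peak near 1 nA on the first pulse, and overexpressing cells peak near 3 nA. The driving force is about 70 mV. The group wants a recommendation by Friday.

Normally I would divide second charge by first and call that refilling, but this assumes the recording stays unchanged. Sucrose can push access resistance up, possibly twofold by the next pulse, costing the second response driving force. That estimate has little replication, so I need our own values.

The unequal amplitudes worry me most. With full refilling, the peak ratio is about 1/(1 + IΔR/V), for first peak I, uncompensated resistance rise ΔR and driving force V. An extra 8 MΩ would give 0.90 in controls and 0.74 with the construct. Charge should be less distorted, but that could still mimic slow priming.

I will look for 5 mV test steps just before both pulses and divide voltage by peak capacitive current. If they are missing, we need to record again. Next I will plot recovery against IΔR and see whether the group difference survives rescaling each trace as I/(1 − IR/V), using instantaneous current and that pulse's uncompensated resistance.

If recovery tracks the error, I will request smaller currents under a partial, slowly dissociating antagonist before recommending the project. Even then, I will call the ratios relative recovery.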